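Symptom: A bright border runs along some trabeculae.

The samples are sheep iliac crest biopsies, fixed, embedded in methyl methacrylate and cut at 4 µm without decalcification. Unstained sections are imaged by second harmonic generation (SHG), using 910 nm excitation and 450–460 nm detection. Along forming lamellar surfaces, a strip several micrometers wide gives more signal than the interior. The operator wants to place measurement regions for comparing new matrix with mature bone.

Likely cause: The strip is deep osteoid. Although brightness suggests densely packed mature collagen, this layer has sparse fibrils. Its molecules appear ordered enough to generate SHG, and mineral may dim the adjacent bone.

Action: Assign the regions by mineral content.

1. Capture strip and interior together, keeping the strip below saturation.
2. Map calcium and phosphorus on that exact section. Even the next section differs too much for a band around 8 µm wide.
3. Overlay the images by matching osteocyte lacunae, never the tissue outlines.
4. Place the osteoid region where SHG persists with little or no mineral. Rotate crossed polarizers to confirm birefringence, which superficial osteoid lacks.
5. Place the bone region in nearby, similarly oriented lamellae beyond the calcium gradient, which spans about 10 µm.
6. Subtract background from both intensities and divide osteoid by bone. A value above one is expected.

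Limits: Evidence for this ordering is sparse, so confirm it across animals. Check fibrils by transmission electron microscopy, and probe the unproven mineral effect by reimaging after decalcification.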